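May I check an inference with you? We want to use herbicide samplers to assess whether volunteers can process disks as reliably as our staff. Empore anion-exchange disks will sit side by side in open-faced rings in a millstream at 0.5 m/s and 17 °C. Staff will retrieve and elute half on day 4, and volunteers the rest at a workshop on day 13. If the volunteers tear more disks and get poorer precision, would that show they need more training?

Your two groups will be handed material that has spent different lengths of time exposed. Whenever test pieces can deteriorate while waiting, whoever goes last gets a harder task, and the state of the material is easily mistaken for lack of skill.

For bare Empore anion-exchange disks in water like your millstream, trouble can start at about seven days. They lose structural integrity, for reasons still unexplained, and become difficult to handle and process. Your staff would work before that point and your volunteers nearly a week after it. The comparison is tilted against the volunteers, and you might retrain or turn away perfectly capable people.

Put all the disks out three days before the workshop, within the one to four days that suit bare exposure. Allocate them at random to staff and volunteers, and record their condition before anyone unclamps them. If your eventual monitoring needs longer exposures or concentrations, assess both groups on disks covered with 0.2 µm polyethersulfone membranes instead. Calibrate that assembly before setting the volunteers' collection rota, and plan provisionally on visits every six days, since some herbicides are halfway to equilibrium by then despite the cover.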